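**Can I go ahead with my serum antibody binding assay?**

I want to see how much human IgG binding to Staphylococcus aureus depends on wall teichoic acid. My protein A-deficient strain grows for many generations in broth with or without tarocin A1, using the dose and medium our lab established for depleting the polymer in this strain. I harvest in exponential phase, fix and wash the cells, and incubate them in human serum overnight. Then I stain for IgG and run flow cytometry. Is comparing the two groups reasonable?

**Best answer**

Yes, that comparison is reasonable. Trouble with teichoic acid inhibitors arises when a dose chosen in broth is expected to work on living, non-multiplying cells in serum. Such cells keep adding wall material, and a drug that is potent in broth may not stop them. In that setting, you would compare inhibitors of different steps and measure the polymer after the serum incubation.

Your cells are fixed before they meet serum. They cannot make more teichoic acid overnight, so the inhibitor has nothing left to do at that stage. All of its work took place during growth in broth, under the conditions for which your dose was established.

Go ahead with equal cell numbers, identical fixation and the same serum batch and dilution for both groups. Include a vehicle-treated culture as the untreated group, and a no-serum control for each group to measure background staining. Subtract that background and compare median fluorescence across independent cultures. Reduced binding to the treated cells supports a contribution from teichoic acid.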